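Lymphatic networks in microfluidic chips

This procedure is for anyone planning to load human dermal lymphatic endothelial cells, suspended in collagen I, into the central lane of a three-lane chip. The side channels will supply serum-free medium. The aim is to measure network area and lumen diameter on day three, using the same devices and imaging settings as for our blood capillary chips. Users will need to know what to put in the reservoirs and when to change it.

The usual choice is to borrow the blood capillary medium of IL-3, SCF, SDF-1α, FGF-2 and insulin. In serum-free gels, however, that leaves dermal lymphatic cells largely as cords, with sparse tubes that appear to come apart. Adding four drugs from the first feed gives open, branched networks in two to three days. This is established for ordinary collagen and fibrin gels, so confirm lumens across the lane on your first chip run.

1. Use cells at passages 3–9, because that is the range over which the recipe holds.
2. Prepare Medium 199 containing Reduced Serum Supplement II with insulin, 50 ng/mL FGF-2, 40 ng/mL IL-3, 40 ng/mL SCF and 40 ng/mL SDF-1α. Doing this before loading avoids delaying the feed.
3. Add forskolin to 10 µM, IBMX to 100 µM, SB239063 to 10 µM and tubacin to 10 µM. This step matters most, since it makes the difference between cords and open tubes. VEGF-C and phorbol ester are unnecessary.
4. Load 2 million cells/mL in 2.5 mg/mL collagen I and polymerize for 30 minutes. On the first run, also cast some of the mixture in wells, so that a device problem can be told from a cell or medium problem.
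5. Fill both side channels and any wells immediately, so that the drugs are present as assembly begins.
6. Exchange the medium at 48 hours, including all factors and drugs, to keep exposure continuous.
7. Fix at 72 hours, since longer culture requires separate checking.
8. Stain some devices for CD31 and measure lumens in confocal cross-sections, because a top view can confuse cords with tubes. Stain others with toluidine blue and measure area at preassigned points to avoid selection bias.

Start every lymphatic chip on the complete medium with all four drugs.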